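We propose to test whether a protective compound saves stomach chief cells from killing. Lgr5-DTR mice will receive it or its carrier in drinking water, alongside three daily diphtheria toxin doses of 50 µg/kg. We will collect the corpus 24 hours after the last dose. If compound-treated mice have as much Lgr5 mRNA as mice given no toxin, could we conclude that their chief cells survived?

This argument identifies a cell by one product, in circumstances where other sources haven't been excluded. Whatever those sources contribute gets credited to the expected one. Archaeologists face this when ancient faeces with human-looking lipids prove rich in dog DNA, so that a dog's meal may be attributed to a person.

Here the other possible producers are surviving gland and isthmus cells. Their transcripts would be read as rescued chief cells, and a useless compound could look protective.

On this schedule, Lgr5 mRNA can remain at control levels despite almost complete chief cell loss, probably because injury induces it in survivors. Findings vary between laboratories, so check for this in your toxin-plus-carrier group. Please make immunofluorescence for gastric intrinsic factor (GIF) the primary endpoint, counting positive cells per vertically sectioned gland in matched regions. Claim protection only if the compound preserves basal GIF-positive cells that toxin otherwise removes, and histology agrees.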